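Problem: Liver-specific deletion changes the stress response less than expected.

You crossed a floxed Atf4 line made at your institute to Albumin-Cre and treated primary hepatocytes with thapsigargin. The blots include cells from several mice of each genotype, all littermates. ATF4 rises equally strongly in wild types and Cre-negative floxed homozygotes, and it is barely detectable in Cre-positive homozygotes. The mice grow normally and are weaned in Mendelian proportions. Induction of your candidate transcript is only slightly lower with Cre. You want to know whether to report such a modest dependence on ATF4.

The Cre-negative homozygotes induce as much ATF4 as their wild-type littermates, which makes them sound controls. Go ahead with the usual comparison.

A small deletion effect can mislead when a loxP site or selection cassette has already disabled the gene. The Atf4 allele MGI:4360510, for example, is reported to act as a null without Cre because its cassette disrupts the first splice donor. With a defect like that, your Cre-negative lanes would be blank beside a strong wild-type band. Your stock shows full induction in the relevant cells, normal growth and breeding, and loss of protein after Cre. It needs no further validation.

Normalize the candidate transcript to stable reference genes and calculate its log fold induction for each mouse. Compare floxed homozygotes with and without Cre, counting each animal as one replicate, and report the difference with its confidence interval. If the interval excludes a large reduction, conclude that most of this transcript's induction in hepatocytes does not require ATF4 under these conditions.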